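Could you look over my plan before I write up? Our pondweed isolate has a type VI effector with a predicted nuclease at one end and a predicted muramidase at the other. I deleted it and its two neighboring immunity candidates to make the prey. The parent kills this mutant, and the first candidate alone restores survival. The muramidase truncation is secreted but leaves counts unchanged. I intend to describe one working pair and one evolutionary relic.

Hold off on "relic." A functional, delivered domain can spare its own species even without immunity, which also makes its immunity gene look useless.

Repeat the mapping in E. coli, first checking that the muramidase harms it when sent to the periplasm. Delete all the attacker's antibacterial effectors, since their killing would mask yours, and confirm that Hcp secretion persists without residual killing. Add back empty vector, full effector or each truncation. Challenge both species carrying neither, either or both candidates. If only the second candidate blocks the muramidase truncation, you have another pair.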